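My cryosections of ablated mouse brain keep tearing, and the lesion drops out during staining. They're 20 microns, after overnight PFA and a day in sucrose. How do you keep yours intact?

My best bet is incomplete cryoprotection, made worse by poor slide adhesion. One day in sucrose is often too short for a whole mouse brain, and coagulated tissue is brittle and only weakly attached to its oedematous rim.

For the next batch, I'd do the following:

- Perfuse with 4% PFA and postfix for 24 hours at 4 °C. The lesion perfuses poorly, so trimming to a 4 to 5 mm slab helps fixative reach it.
- Use 15% sucrose overnight, then 30% until the tissue sinks, plus another day.
- Soak in equal parts 30% sucrose and OCT for a few hours, embed in OCT, and freeze in isopentane on dry ice.
- Equilibrate the block at about −18 °C for 30 minutes, then cut slowly with a fresh blade. Go to 30 microns if your imaging allows.
- Collect on Superfrost Plus or gelatin-coated slides and dry for one to two hours at room temperature. Avoid free-floating staining, since little holds the core in place.
- Stain slides flat, pipette washes away from the tissue, and keep Triton near 0.1%. If you need antigen retrieval, try 70 to 80 °C instead of boiling.

To find the failing step, inspect a section straight off the knife and again after the first wash. Holes throughout healthy tissue indicate ice damage from inadequate sucrose or slow freezing. Cracks parallel to the blade suggest the block is too cold, so warm it by 2 to 3 °C. Scores along the cutting direction mean a nicked blade or anti-roll plate. An intact lesion that lifts later is an adhesion problem.

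For blocks already frozen, adhesive tape transfer is the best rescue. If future lesions still crumble, switch to paraffin, particularly at several days after ablation, when the core starts to liquefy. Photograph the block face as you cut, so you can measure the lesion even if a section loses it.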